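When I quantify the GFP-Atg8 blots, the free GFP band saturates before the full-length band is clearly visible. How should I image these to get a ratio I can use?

Use a digital imager to take an unsaturated exposure series, and measure both bands in the longest exposure with no saturated pixels. Full-length only needs to be clearly above background in the raw 16-bit file, and raising the display contrast won't change the numbers. Subtract local background and report free GFP divided by free plus full-length.

If it's still too faint, switch to a near-infrared fluorescent secondary for its wider linear range. Alternatively, run each sample neat and diluted fourfold on one gel, read full-length from the first and free GFP from the second, and correct for dilution. A twofold dilution series of your strongest sample will confirm linearity.

If full-length is nearly exhausted, sample earlier, at 1 to 2 hours, because ratios near 100% hide differences between strains.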